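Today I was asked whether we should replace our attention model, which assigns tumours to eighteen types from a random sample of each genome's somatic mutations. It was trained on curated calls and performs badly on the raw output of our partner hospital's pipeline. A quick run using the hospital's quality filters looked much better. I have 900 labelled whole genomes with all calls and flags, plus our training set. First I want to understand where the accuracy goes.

A replacement is a poor first bet, since count-based networks and random forests can suffer from bad calls too. Nor should I assume that many kinds of error each cost a little. One systematic artefact could be crowding real mutations out of every sample the model draws. Its calls also have positions, so it could distort regional density along with the spectrum. Taking out that one kind can close around four-fifths of such a gap with all the other rubbish still present.

Here is my order of work.

1. I will reserve 300 genomes, freeze the weights, and score the other 600 on raw and filtered calls. I will call these accuracies U and F, averaging repeated runs because the model samples its input.
2. I will build 96-class trinucleotide spectra for failed, passing and training calls within each tumour type, then rank classes by their excess among the failures. An excess shared by unrelated cancers matters most.
3. I will read the wider reference context around the leading classes, watching for guanine runs and other single-base repeats.
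4. I will remove one candidate at a time, always starting from the raw files and using flags or context to spare genuine mutations. If the resulting accuracy is R, the share recovered is (R − U) / (F − U). This is the step that counts, because a tall peak alone doesn't show harm.
5. I will retest the leader on the reserved genomes, alongside a control that removes the same number of failed calls from other classes. Without a clear leader, I will try cumulative removal.

The mechanism is plausible but unproven, and the size is thinly supported. Something broad, such as germline contamination, might give no leader at all. Either way, production gets every filter. If F still trails our original validation accuracy, I will investigate callers and cohort biology separately.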